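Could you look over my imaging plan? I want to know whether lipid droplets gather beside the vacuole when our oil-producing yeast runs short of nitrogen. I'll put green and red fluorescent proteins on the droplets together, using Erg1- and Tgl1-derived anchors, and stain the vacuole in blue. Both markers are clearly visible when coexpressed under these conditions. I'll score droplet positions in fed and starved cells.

Your double-labeled strain suits the job. Sharing droplets lowers each reporter's abundance, and it can matter when the cargoes are enzymes and the goal is yield. Yield outcomes vary among labs, so enzyme combinations should be checked against the best single fusion.

Your markers only show where droplets are, and both remain easy to see, so lower abundance won't change the answer. Collect z-stacks from fed and starved cultures, outline droplets and vacuoles, and compare the fraction of droplets touching a vacuole. Proceed with both markers.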